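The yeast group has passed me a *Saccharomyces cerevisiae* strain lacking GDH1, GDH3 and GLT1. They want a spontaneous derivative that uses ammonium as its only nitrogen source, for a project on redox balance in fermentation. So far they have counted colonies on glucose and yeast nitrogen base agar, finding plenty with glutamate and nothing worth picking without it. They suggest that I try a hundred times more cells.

What would a rescued cell be using? Perhaps Gdh2, which normally breaks glutamate down, running the other way. A borrowed reaction like that may demand much more ammonium than the native route. The standard base has about 38 mM ammonium sulphate, and if that is too little, extra cells just give me extra mutants that cannot grow.

I'll change the agar first, trying 38, 75, 150 and 200 mM and dropping any level the wild type cannot tolerate. I'm borrowing this reasoning from a single bacterial bypass, and ammonium can be toxic to yeast, so the series has to tell me whether it transfers. Sorbitol plates of matching osmolarity will serve as controls.

I'll keep to roughly 10⁷ washed cells a plate and watch them at 30°C for eight days or longer. Early and late arrivals both get sequenced, including copy number. After that come single and combined reconstructions, growth rates against ammonium beside the wild type, and reselection with the candidate enzyme deleted. Blank plates would speak only for this range.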